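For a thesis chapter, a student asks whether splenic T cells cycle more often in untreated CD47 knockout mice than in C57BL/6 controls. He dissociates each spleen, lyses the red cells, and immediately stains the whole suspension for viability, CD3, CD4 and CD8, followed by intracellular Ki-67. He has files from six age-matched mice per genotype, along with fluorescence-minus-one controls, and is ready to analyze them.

Question 1. Most people would begin by comparing Ki-67 within CD3+CD4+ and CD3+CD8+ cells. Is that appropriate?

Yes. Each event is identified as a T cell by its own markers, so both the numerator and the denominator describe the population he cares about.

Question 2. When can NK cells distort a comparison of these genotypes, and does that apply here?

Trouble arises when everything recovered from pan-T negative selection is counted as T cells. Immature NK cells evade removal through CD49b, CD11b and B220, are more numerous in knockouts, and divide during anti-CD3/CD28 culture. This student stained fresh, whole spleen, with no isolation, seeding or culture. NK cells lack surface CD3 and fall outside his gates.

Question 3. How should he finish the analysis?

He should select live singlets, then CD3+ cells, then the CD4 and CD8 subsets. Using his control to guide the Ki-67 threshold, he should calculate the positive percentage of each subset per mouse and report the genotype difference with a confidence interval. His existing files are sufficient.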